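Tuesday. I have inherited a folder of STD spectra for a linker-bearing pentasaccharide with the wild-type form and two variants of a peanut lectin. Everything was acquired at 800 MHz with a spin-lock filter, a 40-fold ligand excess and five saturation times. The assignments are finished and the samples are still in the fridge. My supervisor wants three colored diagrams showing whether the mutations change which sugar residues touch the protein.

My instinct is to pick the tidy peaks and fit build-up curves. But a residue in the pocket can be so broadened by exchange that it yields no STD, and picking tidy peaks would discard it. Initial slopes cannot restore a missing signal, and the spin-lock suppresses broad ones further.

So I first need unfiltered spectra of all three mixtures, plus the pentasaccharide by itself under identical conditions. I'll lay each off-resonance trace over the free one and go through all the widths and heights. Anything beside the linker that starts out broad gets listed as undetermined.

If a variant flattens specific signals, its diagram gets no numbers. I'll use one color for "broadened, probably involved" and another for "clear STD", and interpret them jointly. Only residues that stay sharp and show no STD get "no contact detected".

Proteins without marked selective broadening get the normal (I_off − I_on)/I_off treatment, with the strongest proton at 100%, and only they get compared numerically.

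Exchange would still be my inference, so I'll book time for a second temperature.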